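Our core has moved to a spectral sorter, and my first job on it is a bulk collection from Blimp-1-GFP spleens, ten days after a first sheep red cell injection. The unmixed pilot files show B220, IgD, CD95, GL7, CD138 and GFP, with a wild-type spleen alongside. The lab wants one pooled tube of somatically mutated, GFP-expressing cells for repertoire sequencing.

Better unmixing won't change the biology. Cells appear to shed GL7 as Blimp-1 rises, so requiring GL7 would lose mutated cells, while ignoring it would admit mostly germline ones. I'll gate B220-positive, IgD-low, CD95-positive cells and plot GL7 against GFP, using wild-type germinal center cells to define GFP positivity. The tube gets GL7-positive dim, GL7-positive bright and GL7-low or negative bright cells. GL7-negative dim cells and conventional plasma cells stay out. Evidence for rejecting those dim cells is thin, so I'll first sequence a few from every fraction, including the rejects.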